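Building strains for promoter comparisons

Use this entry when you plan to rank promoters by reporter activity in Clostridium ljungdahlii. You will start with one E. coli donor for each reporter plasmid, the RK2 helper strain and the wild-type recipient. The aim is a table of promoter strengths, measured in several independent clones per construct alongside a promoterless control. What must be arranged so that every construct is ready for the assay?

1. Pour mating agar about two weeks early, and use it well dried and anaerobic. Fresh plates, even two days old, yield fewer transconjugants in these matings, and a promoter without clones cannot be ranked.
2. Concentrate each mixture of donor, helper and recipient, and spread about 100 µL per plate. The same cells give fewer transconjugants in a large volume.
3. Apply both measures to every construct, because together they outperform either alone. Then select transconjugants and take the confirmed clones into the reporter assay.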